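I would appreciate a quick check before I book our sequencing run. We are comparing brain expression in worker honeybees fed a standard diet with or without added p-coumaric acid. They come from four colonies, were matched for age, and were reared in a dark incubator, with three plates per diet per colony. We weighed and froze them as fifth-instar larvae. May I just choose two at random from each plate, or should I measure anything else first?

Yes, choose at random. Extra measurements matter for adult workers, which can become nurse-like or forager-like after about a week in cages, with large differences in brain expression. Those bees need sorting by cuticular hydrocarbons, supported by glands and weights, before sequencing. Yours are larvae and have entered neither adult state.

Take your two per plate, distribute both diets evenly across library batches, and fit expression ~ diet + batch, with plate nested in colony as random effects. Correct for multiple testing as usual. You can book the run.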